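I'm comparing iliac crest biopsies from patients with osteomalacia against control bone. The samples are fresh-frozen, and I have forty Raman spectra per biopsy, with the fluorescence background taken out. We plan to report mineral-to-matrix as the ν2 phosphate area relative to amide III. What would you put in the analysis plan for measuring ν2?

Above all, give the matrix shoulder near 393 cm⁻¹ a Gaussian of its own, and exclude it from the mineral area. Undermineralised biopsies will otherwise appear healthier than they are. Bound its centre within 388–397 cm⁻¹ and fit it over 375–500 cm⁻¹ alongside four width-limited phosphate Gaussians, initially at 420, 430, 450 and 460 cm⁻¹, keeping all heights non-negative. Report the combined area of those four. Put any baseline anchors near 375 and 500 cm⁻¹, because one within 380–410 cm⁻¹ sits on the shoulder and subtracts mineral signal.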